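Can a control resemble the treatment too closely? In rats, a tight suture around the eye raises its pressure, and a flat-lying one seems the perfect sham. Over weeks, however, it too can raise pressure and kill retinal cells, probably through gradual tightening.

In nematodes, L-glucose seems the perfect partner for ordinary glucose, being physically alike but not metabolised. It can nevertheless reproduce a glucose response. The mechanisms differ, but each close imitation retains some of the activity under study and so hides it.

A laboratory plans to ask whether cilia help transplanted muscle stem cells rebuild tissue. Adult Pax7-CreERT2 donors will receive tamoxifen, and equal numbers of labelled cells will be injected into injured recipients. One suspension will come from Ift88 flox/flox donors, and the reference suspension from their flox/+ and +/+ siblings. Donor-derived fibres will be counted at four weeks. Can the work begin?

The flox/+ cells are the close imitation here, since they undergo the same deletion on one chromosome. If they graft poorly, the reference count will fall and the contribution of cilia will be underestimated. Once the cells are mixed, the fibre counts cannot be separated by genotype.

Conditional Ift88 heterozygotes are a partial-loss group, in which both ciliation and regeneration after injury can fall. A grafting deficit is only suspected, but the plan should change. Prepare the reference solely from tamoxifen-treated, Cre-positive +/+ littermates. Omit heterozygous cells, or inject them into separate recipients and compare their fibre counts with both other groups.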